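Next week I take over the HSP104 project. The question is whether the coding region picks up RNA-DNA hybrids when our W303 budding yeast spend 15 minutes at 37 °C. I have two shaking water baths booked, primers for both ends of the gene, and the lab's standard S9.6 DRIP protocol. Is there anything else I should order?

I'll need plasmids. DRIP shows no induced signal at this gene under these conditions, whereas R-ChIP does, so I'll fix heated and unheated cells expressing FLAG-tagged RNase H1, pull down the tag and compare percent input.

My strong hunch is that the enzyme is finding real hybrids, though I wouldn't put it past an overexpressed protein to stick to a hard-working gene. Empty vector can't catch that. I'm ordering the tagged enzyme, a tagged hybrid-binding-deficient version and the vector, and I'll call hybrids only if the first rises more than the other two.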